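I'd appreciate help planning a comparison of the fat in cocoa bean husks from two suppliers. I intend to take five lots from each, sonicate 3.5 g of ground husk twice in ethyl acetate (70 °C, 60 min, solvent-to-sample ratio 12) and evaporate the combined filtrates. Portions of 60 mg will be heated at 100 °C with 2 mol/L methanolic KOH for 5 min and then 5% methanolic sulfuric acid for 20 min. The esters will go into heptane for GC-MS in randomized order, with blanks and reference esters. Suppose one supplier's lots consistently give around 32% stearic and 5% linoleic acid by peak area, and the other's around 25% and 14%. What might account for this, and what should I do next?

Let's imagine we got this wrong despite clean blanks and good reference esters. Neither tests extraction, and ethyl acetate might favour linoleate-rich polar lipids. But it dissolves triglycerides well, and both suppliers get identical treatment, so it is unlikely to create a nearly threefold gap.

Ready-made esters also cannot reveal failed methylation. Husk fat can be rich in free acids, which KOH turns into soaps. Our acid step esterifies those provided it more than neutralizes the base, so we should check the volumes. With excess acid, substantial bias is unlikely.

Now we compare with cocoa butter, at roughly 35% stearic and 3% linoleic acid. The first supplier is very close to that. Husk holds little fat of its own, while nib is about half fat, so a modest carryover can dominate the profile.

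The difference is therefore probably real, and most likely reflects more cocoa butter in the first supplier's husks, from nib fragments or migration during roasting. Next, we should compare fat yields, expecting the first to be markedly higher, then analyse hand-cleaned husk alongside nibs and ask about roasting and winnowing. If cleaning closes the gap, fragments explain it. If it persists, we look to migration, then bean origin.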